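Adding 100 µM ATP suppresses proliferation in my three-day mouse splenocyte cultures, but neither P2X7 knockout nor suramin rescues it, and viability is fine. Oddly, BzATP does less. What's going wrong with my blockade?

Your blockade is probably fine, and the likely suppressor is adenosine. CD39 and CD73 on splenocytes, helped by serum enzymes, break ATP down within hours, and adenosine inhibits T cell proliferation through A2A receptors. Neither P2X7 deletion nor suramin blocks those receptors. BzATP is the stronger P2X7 agonist but a poorer source of adenosine, so its weaker effect fits, as does the good viability.

I'd run one plate with these conditions, testing each inhibitor with and without ATP:

- Add adenosine deaminase at about 1 U/mL. This is the most direct test, since rescue implicates extracellular adenosine regardless of how it acts.
- Inhibit CD73 with APCP at 50 to 100 µM, and include APCP plus adenosine. If conversion is needed, ATP should lose its effect while adenosine, which enters past the block, still suppresses. Serum phosphatases can bypass CD73, so confirm by LC-MS that adenosine in the medium falls before trusting a failed rescue.
- Block A2A with SCH58261 or ZM241385 at about 0.1 to 1 µM, starting 30 minutes before ATP. Rescue may be partial because this much ATP can generate enough adenosine to compete.
- Compare ATP with 100 µM AMP, 100 µM adenosine and 1 µM NECA, a stable adenosine receptor agonist. All should suppress if this explanation is right, although adenosine itself is short-lived.

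If deaminase rescues but A2A blockade doesn't, try the A2B antagonist PSB-603 at about 1 µM. The other possibility is that the cells take up adenosine and become starved of pyrimidines, in which case 50 to 100 µM uridine should restore proliferation and NECA should do little. If none of these rescues, check the pH of your ATP stock, try a fresh lot, and revisit P2Y receptors, since suramin doesn't cover them all.

Keep to one heat-inactivated serum lot, because serum enzymes affect both the production and removal of adenosine. If you're measuring thymidine incorporation, confirm with CellTrace dilution, as added nucleotides can distort labeling. I also wouldn't rely on ATPγS as a nonhydrolyzable control, since it can still be broken down over three days.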